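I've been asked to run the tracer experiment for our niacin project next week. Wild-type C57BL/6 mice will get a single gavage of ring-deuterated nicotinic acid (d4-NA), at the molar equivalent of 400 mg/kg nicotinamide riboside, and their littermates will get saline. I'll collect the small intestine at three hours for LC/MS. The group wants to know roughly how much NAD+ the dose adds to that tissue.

A ring label reports where the ring goes and nothing else. Labeled NAD+ therefore stands in for added NAD+ only when the added molecules carry the ring I supplied. That breaks down in the small intestine of mice lacking NAD synthetase, where d4-NA raises unlabeled NAD+. Our animals are wild types, though, and in their small intestine at three hours the rise is mainly labeled. Ordinary label counting will answer the question.

Here is what I need to do.

1. I'll weigh each mouse, make up the d4-NA in saline and stagger the gavages so that every intestine can be frozen at three hours. Controls get the same volume of saline for their weight.
2. I'll grind the tissue in ice-cold 50% methanol at 50 mg/mL, then mix 600 µL of homogenate with 600 µL of chloroform. That aliquot represents 30 mg of tissue.
3. The tubes spin at 13,000×g for 10 minutes at 4 °C. I'll repeat the extraction on the aqueous phase, dry that phase, redissolve it in a recorded volume of water and filter it.
4. I'll quantify NAD+ against a standard curve and correct for natural isotope abundance. The retained ring appears at M+3 or M+4. Most of it will be M+3 in these mice, despite the four deuteriums on the tracer, so both channels go into the acquisition method.
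5. For each mouse, labeled NAD+ per mg is the amount of M+3 plus M+4 in the whole extract, divided by 30 mg.
6. I'll subtract the saline mean, which should be near zero after correction, from the dosed mean and calculate a confidence interval.

I'll give the group that labeled NAD+ figure as the estimate of what the dose added.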